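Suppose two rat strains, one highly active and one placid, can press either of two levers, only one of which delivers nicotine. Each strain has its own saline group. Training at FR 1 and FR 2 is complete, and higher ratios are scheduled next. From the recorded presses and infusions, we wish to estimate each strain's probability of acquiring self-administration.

A rat splitting R presses evenly earns about R/(2F) infusions at ratio F. Small F therefore permits substantial intake without discrimination, while large F makes wasted presses costly. Preference may thus emerge late, and early exclusion undercounts the slower-discriminating strain.

Undrugged pressing also earns infusions, so derive each strain's threshold from its concurrent saline controls' upper 95% confidence limit, mean + t × SD/√n. Escalate every rat above it, counting those that newly reach 2:1 over a preset window as late acquirers. This mechanism is plausible but unproven, so compare early and final classifications.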